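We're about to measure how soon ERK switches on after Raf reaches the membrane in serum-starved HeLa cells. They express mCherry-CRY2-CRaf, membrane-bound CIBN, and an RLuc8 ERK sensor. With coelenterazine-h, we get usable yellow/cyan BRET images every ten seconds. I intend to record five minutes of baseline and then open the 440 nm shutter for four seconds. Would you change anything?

Yes, switch to a single 100 ms pulse of narrowband 490 nm light. Your planned exposure can depress RLuc8's cyan output for up to about two minutes, raising the ratio just when you expect ERK to respond. CRY2 still activates at 490 nm.

Focus using mCherry, start near 55 µW/cm², and take the lowest dose that reliably recruits Raf. These settings are only a working choice, so verify that the same pulse leaves the ratio flat in cells containing sensor and substrate but no CRY2. A dark control would miss the false rise.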